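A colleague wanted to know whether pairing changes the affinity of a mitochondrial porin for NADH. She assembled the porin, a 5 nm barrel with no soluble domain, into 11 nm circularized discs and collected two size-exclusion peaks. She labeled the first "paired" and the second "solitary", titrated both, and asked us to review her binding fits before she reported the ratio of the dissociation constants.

Two 5 nm barrels side by side exceed the roughly 9 nm of bilayer available here. Since the ring cannot lengthen, the second porin displaces lipid, leaving a compact oval that may elute later, even alongside solitary porins in a smaller ring. Her labels could therefore be swapped, which would invert the affinity ratio. She should provisionally call the second peak paired. Geometry only suggests this, so before reporting she should count barrels in each pool's cryo-EM class averages and check by calibrated gel, using copies = 2 × moles of porin per mole of scaffold.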